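When several users depend on one fixed supply, a perfectly sound one can perform badly because the others have taken its share. Software that grades assembled RNA sequences shows this. It scores each by the sequencing reads assigned to it, so an accurate sequence contained within a longer one can lose all its reads and score at the bottom. Being correct doesn't secure it any support.

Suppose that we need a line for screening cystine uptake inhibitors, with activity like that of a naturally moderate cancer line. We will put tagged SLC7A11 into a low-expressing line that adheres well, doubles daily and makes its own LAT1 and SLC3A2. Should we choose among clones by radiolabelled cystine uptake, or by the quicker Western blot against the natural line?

The added protein joins others that rely on one partner, and whatever they occupy is unavailable to it. SLC3A2, which brings both LAT1 and SLC7A11 to the surface, corresponds to the reads, and the resident transporters to the longer sequence. A blot counts SLC7A11 with or without a partner, so matching bands would leave us screening against less activity than intended.

Added SLC7A11 does tend to give less uptake per unit of protein than the endogenous form, probably through this competition. Choose by uptake.

1. Collect clones at several expression levels, some clearly above the reference band.
2. Assay unstressed clones, parent and reference together in 12-well plates, using 5 µM cystine and 0.04 µCi of [14C]cystine per well.
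3. Stay within the linear time range, and confirm specificity with erastin.
4. Keep the clone whose background-corrected counts per cell match the reference, even if its band looks too strong.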